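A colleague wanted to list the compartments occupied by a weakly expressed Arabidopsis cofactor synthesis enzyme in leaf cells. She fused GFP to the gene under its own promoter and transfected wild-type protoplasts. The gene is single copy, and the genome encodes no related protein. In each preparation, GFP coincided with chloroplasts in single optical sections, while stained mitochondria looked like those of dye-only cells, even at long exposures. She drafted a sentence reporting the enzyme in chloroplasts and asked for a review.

Her reading is sound, and she can keep the sentence. Imaging in wild type alone becomes a concern when a scarce protein has a more abundant paralog that shares its function and occupies an additional compartment. The scarce protein can then be undetectable in that compartment while the paralog is present, even with more sensitive imaging. In that situation, one images the native-promoter fusion in the paralog's knockout alongside wild type, with a strong-promoter fusion as a second test.

Her gene, however, has no relative in the genome. There is no paralog to alter the pattern and none to knock out, so wild type is the right background.

The ordinary checks are the ones that matter, and she has done them. She used the native promoter, compared faint signal with dye-only cells, and judged overlap in single sections, which avoids the false overlap that projections can create. She should add the fraction of positive cells per preparation and report that the fusion was detected in chloroplasts of wild-type leaf protoplasts.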